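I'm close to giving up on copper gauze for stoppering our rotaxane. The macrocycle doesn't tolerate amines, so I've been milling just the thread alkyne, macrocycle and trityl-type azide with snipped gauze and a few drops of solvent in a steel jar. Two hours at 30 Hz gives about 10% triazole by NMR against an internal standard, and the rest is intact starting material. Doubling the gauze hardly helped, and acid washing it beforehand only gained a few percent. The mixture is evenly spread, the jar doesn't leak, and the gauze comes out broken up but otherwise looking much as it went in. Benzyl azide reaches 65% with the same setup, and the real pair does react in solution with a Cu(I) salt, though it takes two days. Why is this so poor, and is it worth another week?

Most likely the gauze supplies too little Cu(I) for an inherently slow coupling, so give it two more days with sodium ascorbate and longer milling. Benzyl azide is a very easy substrate, so 65% already indicates weak catalysis, and your bulky pair needs two days even with a proper catalyst. The macrocycle may also bind what little copper dissolves.

Ascorbate can help even though the copper is already metallic, possibly by freeing Cu(I) from surface oxide and keeping it reduced. It is mildly basic, so check that your macrocycle tolerates it. Mill acid-washed gauze at 30 Hz with one equivalent per alkyne and about 0.2 µL per mg (gauze included) of a solvent that favours threading. Your pair may not respond, so run an ascorbate-free jar alongside. Check NMR conversion at 3, 6 and 8 hours, continuing while it rises. Etched gauze suggests activation.

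If that fails, use the salt that works in solution, or tetrakis(acetonitrile)copper(I) hexafluorophosphate, which needs no added amine. Try 20 mol%, or about one equivalent relative to macrocycle if it binds copper as the template. Mill thread and macrocycle briefly first, then add azide, catalyst and solvent for two hours at 30 Hz. Use zirconia if available, since steel can reduce copper salts to the metal.

Run a second jar without macrocycle. If only that one reacts well, the macrocycle is inhibiting the copper, so raise the loading. If both are slow, leave the pastes sealed under nitrogen overnight at about 40 °C and recheck. Measure rotaxane separately from free dumbbell, because more triazole only helps if it is threaded.

If neither approach rivals your solution result, run it in solution, as concentrated as solubility allows. Two days is perfectly respectable for a stoppering.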